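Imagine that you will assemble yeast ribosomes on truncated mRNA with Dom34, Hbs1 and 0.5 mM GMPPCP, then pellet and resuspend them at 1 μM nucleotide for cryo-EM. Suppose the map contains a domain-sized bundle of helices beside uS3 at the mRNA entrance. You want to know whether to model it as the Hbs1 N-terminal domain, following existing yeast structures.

Question 1. When would added nucleotide be a serious candidate near this site?

It deserves a trial fit when the density is compact. On thin evidence, rabbit Pelota-Hbs1l complexes assembled in 0.5 mM GMPPCP can show nucleotide-like latch density even after dilution.

Question 2. Could GMPPCP explain this feature?

No. A helical bundle is a protein fold and is far larger than a nucleotide.

Question 3. How should you proceed?

Use homology as usual. Dock the Hbs1 N-terminal domain, check that its helices match the density, and refine it.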